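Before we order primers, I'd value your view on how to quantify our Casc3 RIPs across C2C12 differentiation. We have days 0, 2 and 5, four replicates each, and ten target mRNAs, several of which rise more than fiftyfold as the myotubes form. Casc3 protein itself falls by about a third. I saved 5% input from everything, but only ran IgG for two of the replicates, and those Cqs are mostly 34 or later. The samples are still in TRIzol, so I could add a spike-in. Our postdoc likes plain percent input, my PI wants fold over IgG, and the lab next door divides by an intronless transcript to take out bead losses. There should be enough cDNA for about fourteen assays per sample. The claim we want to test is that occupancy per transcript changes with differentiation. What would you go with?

I'd go with percent input. It corrects each transcript for its own abundance, which is what your claim needs when expression rises fiftyfold. Fold over IgG would divide by noisy Cqs near the detection limit, and you only have it for half the replicates. An intronless transcript's low recovery makes it an unstable denominator. Casc3 can also bind intronless mRNAs weakly, so dividing by one could understate enrichment or cancel a real change shared with your targets.

1. Add equal amounts of a foreign RNA, such as in vitro transcribed luciferase, to every IP, IgG and input in TRIzol, aiming for a Cq around 20 to 25. This corrects extraction and RT differences, though not earlier bead losses.
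2. Use your fourteen assays for the ten targets, the spike-in, one intronless comparison and two spliced reference mRNAs with steady expression. Design target primers across constitutive junctions, since splicing changes during myogenesis, and confirm 90 to 110% efficiency over the full expression range.
3. Subtract each tube's spike-in Cq from its target Cq, then subtract another 4.32 from the input value to account for the 5%. Percent input is 100 × 2^(adjusted input minus adjusted IP).
4. Analyse log2 values with day as a factor and replicate as a block, correcting for ten targets. Plot each amplicon's IgG as percent input alongside, which defines background and gives your PI the specificity check. Intronless binding varies with transcript and protocol and may be negligible in your C2C12 RIPs, so check that transcript against its own IgG too. Call it a negative only if recovery is near IgG and doesn't fall on Casc3 knockdown.
5. Express each target relative to the spliced references as a second analysis. If everything falls together, lower Casc3 or altered IP efficiency could explain it, whereas a target departing from the references supports a selective change. Don't divide out the one-third protein drop, because it may be part of the biology. If you saved protein fractions, blot them to compare capture across days.

Check day 0 for the strongly induced targets first. IP values within about three cycles of IgG are too close to background for a reliable fold change, so use day 2 versus day 5 for those. Also, translation removes EJCs, so changed occupancy could reflect altered translation or mRNA age.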